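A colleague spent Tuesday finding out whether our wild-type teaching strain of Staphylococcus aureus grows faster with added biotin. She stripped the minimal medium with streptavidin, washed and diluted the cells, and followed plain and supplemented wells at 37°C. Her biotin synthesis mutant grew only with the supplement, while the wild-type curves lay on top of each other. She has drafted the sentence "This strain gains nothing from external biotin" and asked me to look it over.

Her sentence holds only for 37°C in that medium. Making a vitamin need not limit growth at the optimum, yet can do so at other temperatures. At 30°C, biotin can cut this species' doubling time by roughly a third. Her mutant control worked, so further starvation is not the next step. She should repeat the comparison at 30°C, with zero and 4 nM biotin, for about 40 hours, and calculate ln2 divided by the exponential slope of ln(blank-corrected OD). Other laboratories report mixed results, so she needs that run before claiming anything general.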